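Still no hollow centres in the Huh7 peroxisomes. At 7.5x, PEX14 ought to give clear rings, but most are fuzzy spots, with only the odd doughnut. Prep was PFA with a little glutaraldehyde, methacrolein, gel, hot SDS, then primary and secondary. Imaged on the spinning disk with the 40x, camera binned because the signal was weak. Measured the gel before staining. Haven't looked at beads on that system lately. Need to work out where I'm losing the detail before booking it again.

My best bet is the imaging, possibly compounded by a shrunken gel. Assuming 6.5 µm camera pixels, 2x2 binning at 40x gives 325 nm pixels, so a 200 nm peroxisome spans under five even at 7.5x. That would leave only the largest as doughnuts, especially with an air lens or an oil lens focused deep.

Before booking, I'll wash the stained gel in pure water until it stops growing and remeasure it. Staining buffer can roughly halve its size, so 7.5x may no longer hold.

Then I'll take a short slot and image 100 nm beads and the same cells twice, once as before and once unbinned with a 60x or 63x water objective, using 0.2–0.3 µm steps. I'll mount cells down on polylysine-coated glass to stop drift, lengthen the exposure and inspect single planes, since projections fill in rings. Beads much wider than 300 nm with the better setup would implicate the optics, starting with the correction collar.

If beads are sharp but peroxisomes stay small and solid, they probably expanded less than the gel, so I'll drop the glutaraldehyde and extend the hot SDS. If methacrolein was a long separate step, I'll also try 0.1% for 7–10 minutes at 37 °C alongside it, since longer anchoring can restrict centriole expansion and might do the same to peroxisomes. If they're large but patchy, I'll try overnight primary and a brighter secondary, with PMP70 as a fallback membrane marker.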